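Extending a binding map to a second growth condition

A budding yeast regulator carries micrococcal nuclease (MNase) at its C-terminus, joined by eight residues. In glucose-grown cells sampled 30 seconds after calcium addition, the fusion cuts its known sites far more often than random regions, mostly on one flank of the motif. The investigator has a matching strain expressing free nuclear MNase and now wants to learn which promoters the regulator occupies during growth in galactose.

Use the existing strain, and repeat the experiment in galactose with a glucose culture alongside it.

An eight-residue linker is a risk in an untested fusion. It can abolish cleavage, probably when a folded domain holds the tagged terminus too far from DNA. That is why a cassette intended for several proteins should carry about 33 residues, including an epitope. Here, however, there is only one protein, and this exact fusion already cuts its known sites. The nuclease evidently reaches the DNA, so there is no reason to rebuild it.

Sample both cultures about 30 seconds after adding calcium, and treat the free-MNase strain identically in each medium. Multiply the fragment-end counts at each base by genome size divided by mapped fragments. Subtract the equally normalized control for that medium, call sites, and compare promoters across replicate cultures. Confirm that the glucose sample again shows enrichment at known sites. If orientation is also of interest, align strong motif matches (p < 0.001) by strand and compare their flanks.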